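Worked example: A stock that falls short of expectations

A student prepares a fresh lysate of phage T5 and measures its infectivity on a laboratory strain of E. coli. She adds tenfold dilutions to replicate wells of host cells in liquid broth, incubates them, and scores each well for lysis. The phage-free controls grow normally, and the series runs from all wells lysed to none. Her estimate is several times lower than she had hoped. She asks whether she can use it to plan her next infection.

A plaque is counted only when phage spread far enough through a gel to make a visible clearing. Plate titers can therefore run low in agarose or in 0.5-0.75% agar, which is the reason to try 0.3% agar and check that counts level off. This student's infections took place in liquid broth, so no gel restricted them and there is no overlay to adjust. She should calculate the most probable number from the lysed wells as usual, report infectious units per milliliter with a confidence interval, and plan her infection from that value.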